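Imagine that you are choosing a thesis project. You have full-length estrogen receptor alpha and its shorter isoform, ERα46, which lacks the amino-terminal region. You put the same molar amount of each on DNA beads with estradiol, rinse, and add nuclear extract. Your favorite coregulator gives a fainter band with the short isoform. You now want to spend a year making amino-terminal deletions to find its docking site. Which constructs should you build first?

Before you clone anything, find out what that faint band means. You may have used too much of a good recruiter. Recovery can climb, peak and drop as receptor goes up, and two isoforms with similar DNA binding can peak several-fold apart.

You might object that you rinsed the beads and had DNA to spare. Neither guarantees protection. Receptor can come off during incubation and might hold coactivators in solution. That explanation is unproven, and we don't know how many factors behave this way, so test yours.

Keep all other conditions constant and take each isoform through the entire experiment, doubling from 0.06 to 4 micrograms. Include beads without receptor. Follow a coactivator that both use, such as SRC-3, and take the smallest dose giving nearly the best signal over background. If your best lane is the first or last, keep going. Check that a second coactivator agrees.

Now compare your candidate at those two doses, on one gel, from three independent pulldowns. Report total recovery, then subtract background and divide by the receptor left after washing. If the deficit survives that, nearby doses and a check in cells, design your deletions.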